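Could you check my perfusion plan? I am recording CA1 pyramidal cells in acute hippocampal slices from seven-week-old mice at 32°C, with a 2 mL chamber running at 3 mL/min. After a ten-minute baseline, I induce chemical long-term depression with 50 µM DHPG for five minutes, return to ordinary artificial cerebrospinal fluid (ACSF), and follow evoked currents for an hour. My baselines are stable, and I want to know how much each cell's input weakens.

Returning straight to ACSF is standard, but it can fall short when the agonist is NMDA. Some neurons in slices of this age then stay depolarized, probably because lingering NMDA sustains receptor current. That calls for an immediate five-minute chase with the antagonist APV at 100 µM.

Your agonist is DHPG, which activates group I metabotropic glutamate receptors, so there is no residual NMDA to counter. Go ahead with ordinary washout. Monitor access resistance, normalize each cell's late responses to its baseline, and compare them with time-matched vehicle controls.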